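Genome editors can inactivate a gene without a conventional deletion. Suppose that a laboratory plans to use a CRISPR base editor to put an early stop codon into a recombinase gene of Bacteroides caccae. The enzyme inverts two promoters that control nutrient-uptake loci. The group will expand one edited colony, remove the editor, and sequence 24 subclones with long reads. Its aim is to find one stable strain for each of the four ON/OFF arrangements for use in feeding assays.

Inactivating a required recombinase stops inversion, whichever tool is used. Subclones of a fully edited cell therefore inherit its arrangement, and deeper sequencing cannot add variety. In Bacteroides fragilis YCH46, deleting the recombinase BF2766 can leave only one of four arrangements among the mutants. How varied separate edits will be in B. caccae has to be found out directly.

Carry out several independent editing experiments and type a few mutants from each. Keep the arrangements that appear. If the lineages differ, add more to find the common ones.

If they all agree, or a rare arrangement is lacking, the first thing to try is an intact recombinase gene on a replicating, nonintegrating plasmid in an editor-free mutant. Confirm that both promoters flip, passage several cultures without antibiotic, and type about 30 sensitive clones. In YCH46 deletion mutants this produces all four arrangements, although it is not established as the best route.

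Restreak the candidates, and begin feeding assays with those that have lost the plasmid, retain the stop codon, and hold their orientations through passage.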